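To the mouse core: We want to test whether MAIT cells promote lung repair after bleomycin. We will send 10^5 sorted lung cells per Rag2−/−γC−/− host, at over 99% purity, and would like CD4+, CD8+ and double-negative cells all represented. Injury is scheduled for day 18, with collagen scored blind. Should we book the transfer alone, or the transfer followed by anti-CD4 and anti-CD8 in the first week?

Reply: Clients often ask about graft rejection, but your hosts have no T, B or NK cells to mount it.

The harder matter is that the cells you want share surface targets with the cells the treatment is meant to remove. It is tempting to count every such cell as lost. When exposure is short and the population expands afterwards, however, target expression can be a poor guide to what finally remains.

In your case, protecting the CD4+ and CD8+ MAIT cells would seem to require transfer alone. That choice preserves little and has a real cost. Conventional T cells below 1% of a sort can reach 8–10% within two weeks, so they would be established by the day of injury, and you could credit MAIT cells with their effects on collagen.

Please book the second option. A brief, early course makes conventional T cells undetectable, while lung MAIT cells end up at nearly the same frequency, with all three subsets in roughly normal proportions. This is an observation with no known mechanism, and small shifts haven't been excluded.

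We will inject 0.1 mg of each antibody intraperitoneally on days 2 and 5, and none thereafter. Send us the subset split from your sort so that we can compare it with treated and untreated pilot recipients. Also allow for hosts given antibody but no cells, since any effect of the injections on collagen needs its own control.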